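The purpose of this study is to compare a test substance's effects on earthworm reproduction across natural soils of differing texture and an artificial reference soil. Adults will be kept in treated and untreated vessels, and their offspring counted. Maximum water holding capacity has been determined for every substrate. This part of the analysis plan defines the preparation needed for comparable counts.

Moisture will be standardized by matric potential, because the conventional 40–60% of capacity can leave fine soils holding water too tightly for normal reproduction. From measured retention curves, we will identify the reference soil's potential at 55% of capacity, roughly pF 1.6 (−40 hPa), and bring every substrate to the water content giving that value. Natural soils may need about 65–80% of capacity, which will be reported as intentional. The target is workable but not established as optimal, so tensiometer readings and control offspring counts will serve as checks.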